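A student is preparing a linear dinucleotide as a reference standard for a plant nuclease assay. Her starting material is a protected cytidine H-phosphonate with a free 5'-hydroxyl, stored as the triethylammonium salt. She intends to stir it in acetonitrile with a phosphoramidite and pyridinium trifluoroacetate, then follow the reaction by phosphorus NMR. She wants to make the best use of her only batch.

Question 1. Why should she first treat the salt with dichloroacetic acid and pyridine, despite its free hydroxyl?

Answer. Such salts can be nearly insoluble in acetonitrile, and the treatment can bring them into solution. Adding more pyridinium trifluoroacetate or substituting ethylthiotetrazole leaves that obstacle in place.

Question 2. How are the treatment and coupling performed?

Answer. Per mmol of salt, she combines 12 mL of dichloromethane, 10 mmol of water and 12 mL of 6% dichloroacetic acid in dichloromethane. Ten minutes later she adds 18 mmol of pyridine, evaporates, and co-evaporates three times with dry acetonitrile. She dissolves the unwashed residue in dry acetonitrile at 0.4 M, adds 1.3 equivalents of amidite solution to reach 0.1 M, and stirs for 10 minutes. She adds no activator, since leftover pyridinium dichloroacetate probably fills that role.

Question 3. What should she verify?

Answer. The benefit is not established across substrates, so she should check acid tolerance and dissolution on a small sample. Before oxidation, she should see phosphite triester near 140 ppm and H-phosphonate near 0–6 ppm.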